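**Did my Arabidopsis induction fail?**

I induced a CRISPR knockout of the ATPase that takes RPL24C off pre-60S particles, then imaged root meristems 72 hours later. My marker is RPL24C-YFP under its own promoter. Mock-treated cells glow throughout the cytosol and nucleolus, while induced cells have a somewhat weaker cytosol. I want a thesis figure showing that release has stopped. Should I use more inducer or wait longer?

Change the marker before changing the induction. Dimming is what blocked release looks like with this fusion in Arabidopsis, although yeast and human work would lead you to expect brightening. Your signal includes free protein as well as protein on ribosomes, so it cannot tell you how much is trapped. The drop is unexplained and proves nothing alone.

Use N-terminally tagged YFP-NOG1-1. Going by the yeast order of events, it needs RPL24C removed before it can recycle, and its normally dark cytosol makes accumulation easy to see. Verify that baseline in mock roots, and check nuclear retention with leptomycin B at 10 µg/mL.

Repeat your 72-hour comparison with matched settings and test whether mean cytosolic intensity, less background, goes up. Avoid relying on a cytosol-to-nucleus ratio, which nuclear loss also inflates. Imaging support is limited, so judge the increase against your own root-to-root scatter.

For the thesis, add proteomics of sucrose-gradient cytosolic 60S fractions from callus induced for six days. After normalization to total signal, RPL24C, NOG1-1 and BUD20 should all be enriched.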